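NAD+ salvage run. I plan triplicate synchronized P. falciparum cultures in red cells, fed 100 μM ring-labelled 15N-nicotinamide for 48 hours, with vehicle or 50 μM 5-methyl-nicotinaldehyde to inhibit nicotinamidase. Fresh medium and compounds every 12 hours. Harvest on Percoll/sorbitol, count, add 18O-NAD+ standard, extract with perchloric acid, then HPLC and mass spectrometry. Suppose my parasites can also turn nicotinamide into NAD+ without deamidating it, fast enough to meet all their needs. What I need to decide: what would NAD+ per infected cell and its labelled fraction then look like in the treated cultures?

Let's follow the label first. The ring nitrogen survives whether nicotinamide goes through nicotinic acid or directly through NMN, so both routes give the same NAD+, one mass unit heavier. If the direct route meets all demand, blocking nicotinamidase leaves the supply intact. The parasite expands its pool severalfold as it matures, so most NAD+ at harvest will be newly made. With standard RPMI contributing about 8 μM unlabelled nicotinamide, we get a labelling ceiling near 92%, lowered somewhat by old NAD+ and any nicotinic acid from serum.

Now suppose we see that result and wrongly conclude that there is a bypass. What could the vehicle control and internal standard have missed? One candidate is the host, since red cells can make NAD+ from nicotinamide without deamidation and we extract the whole infected cell. But their synthesis is slow, and their pool is several times to roughly tenfold smaller than that of a mature infected cell. They could leave a small labelled remainder, but would need a large increase in output to mimic a full pool.

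The other candidate is incomplete inhibition, because the aldehyde competes with 100 μM substrate and can be lost in culture. Nicotinaldehydes are potent nicotinamidase inhibitors, and we replenish 50 μM every 12 hours, so substantial inhibition is reasonable to expect. Still, the ring label cannot verify it. This limits what we could infer from an unchanged pool, although it doesn't alter the prediction when a bypass is given.

So we should expect treated cultures to look essentially like vehicle, with NAD+ per infected cell near 100% of control at the same stage and a similarly high labelled fraction, roughly 80–90% after natural isotope correction. Dependence on nicotinamidase would instead lower both. Before claiming a bypass from real data, we should confirm that treatment suppressed formation of labelled nicotinic acid.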